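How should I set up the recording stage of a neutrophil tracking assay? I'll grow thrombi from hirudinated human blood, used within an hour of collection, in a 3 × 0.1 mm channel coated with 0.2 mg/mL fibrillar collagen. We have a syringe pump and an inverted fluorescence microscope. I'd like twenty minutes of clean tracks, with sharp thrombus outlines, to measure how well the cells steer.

Best answer: Ageing blood is the usual concern, but one hour is comfortably inside the three-hour limit.

Be more careful about wanting clean outlines, since that invites you to hold a changing system still. When cells respond to an ongoing process, halting it for the camera can remove their cue. Here the process is thrombus growth, which probably sheds attractants that neutrophils follow against the current. Rinse with buffer, even with calcium and magnesium, or switch off the pump, and healthy cells slow and stop favouring upstream. You'd get handsome movies of an apparent steering defect.

Record while whole blood flows and the thrombi are still enlarging. Add 1 µM DiOC6 and 2 µg/mL Hoechst straight to the blood so that nothing needs rinsing. Perfuse at 100 s⁻¹, or 30 µL/min for your channel, and load 0.9 mL plus dead volume. Start filming at about ten minutes without touching the pump. For your outlines, segment the thrombi at successive times and measure each cell against the edge as it then stands.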